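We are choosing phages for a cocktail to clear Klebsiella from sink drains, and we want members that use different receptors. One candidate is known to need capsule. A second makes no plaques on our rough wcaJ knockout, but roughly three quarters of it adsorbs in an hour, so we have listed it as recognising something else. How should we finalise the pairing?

Recheck that listing, because both phages may depend on capsule. A wcaJ knockout can keep high-molecular-weight polysaccharide and soak up phage that another rough mutant scarcely binds.

Add a knockout of a different capsule gene. For both mutants and their parent, measure 10- and 60-minute adsorption and examine extracts from equal cell numbers by alcian blue SDS-PAGE. Should uptake track the large polymer, seek another partner. Should it persist without polymer, test the alternative receptor using double mutants. This behaviour has not appeared in every lab, so verify it in your host.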